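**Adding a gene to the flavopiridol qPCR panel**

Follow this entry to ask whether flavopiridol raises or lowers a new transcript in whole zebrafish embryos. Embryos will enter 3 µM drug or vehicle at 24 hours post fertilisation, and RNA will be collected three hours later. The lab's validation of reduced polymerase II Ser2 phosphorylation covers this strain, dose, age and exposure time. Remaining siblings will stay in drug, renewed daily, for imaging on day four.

Use the ordinary comparison of drug with vehicle at a single collection. Extra time points become necessary when regulation is inferred from long treatment. Over three days, larval phospho-Ser2 recovers despite renewed flavopiridol and gata4 changes direction. Here, the RNA is taken at three hours under conditions already validated for inhibition, so it counts as an inhibited sample. What the imaging siblings experience afterwards cannot affect it.

1. **Stage the embryos and divide each clutch randomly between treatments.** This keeps age and parentage from masquerading as drug effects.
2. **Prepare 3 µM flavopiridol and a control with equal solvent.** The stated dose is the one the validation covers, and matching solvent isolates the drug's contribution.
3. **Start at 24 hours and collect at 27.** Stagger the dishes if necessary, so that each gets the specified exposure.
4. **Freeze or lyse equal pools promptly.** Quick handling preserves the RNA. Use several independent clutches, because repeat wells from one pool capture only technical variation.
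5. **Extract RNA, remove genomic DNA and reverse transcribe the groups together.** Processing them side by side avoids batch differences. Include controls without template and without reverse transcriptase to reveal contamination.
6. **Check the new primers and use a reference validated for this treatment.** Unequal amplification biases ratios, and even brief transcriptional inhibition can lower some reference messages.
7. **Calculate relative expression.** Subtract reference Ct from target Ct to obtain ΔCt, then subtract vehicle ΔCt from treated ΔCt to obtain ΔΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt).
8. **Describe the result as an effect of flavopiridol.** The drug has several kinase targets, so a claim specific to Cdk9 would require genetic support. Report the three-hour direction and fold change with their variation across clutches, and add the gene to the panel.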